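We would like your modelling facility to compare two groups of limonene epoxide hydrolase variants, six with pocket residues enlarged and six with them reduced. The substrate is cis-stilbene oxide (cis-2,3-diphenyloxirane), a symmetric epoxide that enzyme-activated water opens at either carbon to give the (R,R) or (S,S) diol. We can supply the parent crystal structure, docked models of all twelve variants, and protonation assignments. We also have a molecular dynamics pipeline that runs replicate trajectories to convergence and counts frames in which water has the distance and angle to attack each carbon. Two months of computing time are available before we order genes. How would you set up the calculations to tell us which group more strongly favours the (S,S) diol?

The easy route is to run all twelve through your pipeline and compare the ratios of attack-ready frames. Sampling shouldn't be the weakness, since the replicates converge, and the substrate is symmetric, so neither carbon is intrinsically more reactive. But counting assumes that a well-positioned water reacts equally readily at either carbon once the substrate is bound, and nobody has measured that.

How could it fail? I know this enzyme uses an aspartic acid to protonate the epoxide as water attacks, so positive charge should develop at the carbon being opened. Each carbon bears a phenyl ring, which stabilizes that charge only when its pi system aligns with the breaking bond. In the cis isomer the rings crowd each other, and a pocket can hold them at different twists. Water could then sit beautifully beside the less reactive carbon for most of a trajectory. A barrier difference of just 1.4 kcal/mol is worth about tenfold in rate, enough to overturn a substantial preference in frame counts.

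Would that error cancel between groups? It might if it were random, or if the rings rotated freely everywhere. But enlarging residues is likely to restrict those rotations, and reducing them is likely to free them. The error could therefore follow the very thing you are comparing. I can't say that it reverses the answer, but I think the risk is too large to let counts decide.

So I would use roughly the first two weeks of dynamics to obtain populations of bound poses, clustered by substrate orientation and both phenyl torsions. Most of the remaining time would go to QM/MM barriers for attack at each carbon, using several snapshots per populated pose in all twelve variants. The quantum region would contain the whole substrate, the water and the catalytic side chains, with the surrounding pocket allowed to relax.

Combine the populations and barriers into rates of (S,S) and (R,R) formation, and compare the six log ratios in each group. Order the genes on that barrier-based ranking.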